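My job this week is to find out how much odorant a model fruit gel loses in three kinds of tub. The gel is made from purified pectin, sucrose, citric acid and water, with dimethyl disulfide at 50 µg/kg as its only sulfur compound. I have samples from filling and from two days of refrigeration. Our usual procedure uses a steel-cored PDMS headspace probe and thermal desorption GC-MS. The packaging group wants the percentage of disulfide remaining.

Is there any reason to change samplers? I would worry if I needed methanethiol, or if the samples contained thiol that could add to my disulfide peak. Steel-cored probes can miss that thiol and may exaggerate polysulfides, perhaps by oxidizing it, although the mechanism is not established. For such samples I would use a thin film together with a glass-jacketed stir bar.

But I know everything that went into this gel, and the disulfide is its only sulfur compound. There is no thiol to lose or convert. The ordinary PDMS probe is adequate for a stable sulfide and is often more repeatable than two devices.

I will seal 3 g of gel with internal standard in each 20 mL vial, extract for 120 minutes at 40 °C, and calibrate in undosed gel. Percentage remaining is 100 times the stored concentration divided by the concentration at filling. Labs have had mixed experiences with these samplers, so I will check recovery and precision with triplicate spikes near 10 µg/kg, then run the tubs.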